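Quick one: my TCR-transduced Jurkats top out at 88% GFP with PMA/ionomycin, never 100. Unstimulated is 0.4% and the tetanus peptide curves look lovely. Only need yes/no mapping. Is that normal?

Yes, that's normal. Jurkat reporters rarely reach 100%, even with PMA/ionomycin, because some cells have silenced or lost the reporter or simply don't respond at that moment. With 0.4% background and good tetanus curves, you have plenty of window for yes/no mapping, so carry on.

Keep no-peptide and positive controls in each run, and thaw an earlier vial if the maximum starts falling steadily with passage.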